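"No signal, so the enzyme is dead." That is the hasty verdict when an enzyme that activates amino acids fails an isotope exchange test. But exchange needs the reaction to go backwards, and a competent enzyme can stay silent, probably because it scarcely does so.

Similarly, a drug can deplete Theileria parasites inside white blood cells while those cells keep growing, possibly sustained by the survivors. Score host growth and you miss the drug. Both assays insist on something beyond the activity itself.

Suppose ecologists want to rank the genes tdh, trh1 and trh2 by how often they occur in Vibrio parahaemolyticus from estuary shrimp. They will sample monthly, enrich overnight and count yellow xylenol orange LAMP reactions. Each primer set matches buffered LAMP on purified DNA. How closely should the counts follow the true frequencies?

These counts also rest on an added condition, and whatever fails it drops out. DNA synthesis answers to enzyme activity or parasite loss, and a pH below 6.7 to reversal or host arrest. Expect any such error to run low, and unevenly enough that the ranking could change.

In shrimp extract, amplification without colour can afflict one primer set alone, and purified DNA cannot tell you which. So first spike target-free shrimp in replicate with 1 to 10,000 CFU per portion, enrich, and compare colour, gel and qPCR for each gene. Wherever colour is weaker or untested, retest species-positive negatives by qPCR before ranking anything.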